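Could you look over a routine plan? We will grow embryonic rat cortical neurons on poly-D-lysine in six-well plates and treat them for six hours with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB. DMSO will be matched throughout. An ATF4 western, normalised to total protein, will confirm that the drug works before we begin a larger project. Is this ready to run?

Your confirmation rests on one output of a pathway that has several. Outputs that move together in one cell type can part company in another, so a working inhibitor may leave its best-known marker standing. Here that marker is ATF4, and the output you would miss is general protein synthesis. An unchanged band could persuade you to discard good drug.

In rat cortical neurons at these doses, ISRIB can partly restore translation while leaving ATF4 nearly intact, although it blocks ATF4 in HEK293 cells. The cause is unknown and labs' results are mixed, so expand the plan to see what your cultures do.

Add thapsigargin plus the PERK inhibitor GSK2606414 at 2 µM, which should show that their ATF4 can be suppressed. Test the ISRIB stock on HEK293 cells in parallel. Then measure translation in individual neurons: after five hours of treatment, label for 30 minutes with 50 µM homopropargylglycine in methionine-free medium and detect it by click chemistry, including a cycloheximide control. If labelling partly recovers, count ISRIB as active even if the band stays strong.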